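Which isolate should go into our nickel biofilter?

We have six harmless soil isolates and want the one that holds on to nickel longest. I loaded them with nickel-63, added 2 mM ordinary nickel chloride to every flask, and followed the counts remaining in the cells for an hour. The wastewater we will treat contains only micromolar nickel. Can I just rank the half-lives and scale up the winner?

Not yet, because your winner might just be the isolate that copes worst with 2 mM nickel. Cells taking in more than they can export may become inhibited, and the cold nickel dilutes their label. Both make retention look better than it would in your wastewater.

Get a growth IC50 for each isolate. Repeat with several chases, starting at roughly IC50/10 while staying in large excess over tracer. Crucially, measure total cell nickel by ICP-MS before and afterward. Slower label loss together with a surge in nickel means overload, so use a lower dose. It does not show that total export dropped.

Fit C(t) = C0 × exp(−kt), check C0 against the actual load, and compare k and retained fractions with unchased flasks. Rank by ln(2)/k only at acceptable doses.

These are net half-lives, since a fraction (Km + L)/(Km + L + U) of tracer uptake persists (Km is the uptake constant, L tracer, U chase). An EDTA chase provides a metal-free comparison.

The evidence is sparse and concerns zinc, so check whether your ranking actually shifts with dose.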